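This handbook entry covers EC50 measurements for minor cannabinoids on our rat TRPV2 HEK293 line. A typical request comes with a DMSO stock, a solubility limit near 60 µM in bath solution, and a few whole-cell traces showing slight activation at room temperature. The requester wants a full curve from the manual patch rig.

Response size and speed are separate problems: sensitized TRPV2 can still respond too slowly at room temperature to give a valid curve.

1. Ramp once to about 60 °C at 5 °C/s without agonist, because heat activation enlarges later responses.
2. Hold at 42 °C throughout dosing, because this subthreshold warmth lets currents settle.
3. Wait for every plateau and subtract the primed 42 °C baseline, because early readings distort the EC50.
4. Inspect each new compound's time course, because the evidence covers only one agonist.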